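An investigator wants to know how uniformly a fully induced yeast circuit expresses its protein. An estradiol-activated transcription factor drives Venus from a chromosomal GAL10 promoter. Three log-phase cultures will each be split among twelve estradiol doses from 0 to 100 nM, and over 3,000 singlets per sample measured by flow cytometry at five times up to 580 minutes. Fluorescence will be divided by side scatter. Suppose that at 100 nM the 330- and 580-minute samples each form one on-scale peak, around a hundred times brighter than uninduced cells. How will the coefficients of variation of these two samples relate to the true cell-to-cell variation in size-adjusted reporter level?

Venus's background and dynamic range could distort variability if cells were very dim or off scale. Here autofluorescence is only about 1% of the signal, photon noise is small, and neither peak is clipped. Venus also matures within tens of minutes, well short of either sampling time. With 3,000 singlets, sampling error is roughly 1 to 2% of the coefficient of variation, and dividing by side scatter removes much of the size contribution.

Both coefficients of variation should therefore be close to the true variation in size-adjusted reporter level, with a small upward contribution from instrument noise and imperfect size correction. They can be compared directly as measures of uniformity.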